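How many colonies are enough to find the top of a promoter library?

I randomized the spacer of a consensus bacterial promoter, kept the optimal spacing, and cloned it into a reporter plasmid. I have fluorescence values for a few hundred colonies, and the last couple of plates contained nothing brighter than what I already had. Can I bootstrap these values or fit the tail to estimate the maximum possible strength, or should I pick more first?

Best answer:

Spend your next transformation on control libraries, and find out what fraction of your variants ever become colonies. With a promoter that good, the majority may not. Your readings would then level off at what cells tolerate, and neither tail fitting nor further picking would reveal the dead variants.

Make your library again together with two others, one with an unfavorable spacer length and one carrying the random stretch but no boxes. Keep the DNA input and cell batch identical, and do several independent assemblies. Your survival estimate is simply (library colonies)/(control colonies). A drop bigger than the differences between repeats is the warning sign.

The other essential check is composition. Send a few dozen clones from each for sequencing. A motif of k particular bases in a particular place should turn up once in 4^k clones, and the boxless set shows whether your oligos were skewed to begin with. Look for excesses across your whole library, since a top-versus-bottom comparison cancels out whatever all survivors share.

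If something is overrepresented, lock it in, randomize the rest and measure expression. You may have found a brake that keeps the host alive.

People will tell you to just weaken the ribosome binding site. Do try it as a diagnostic, with your current winner recloned for comparison. Getting better promoters only that way means protein load was holding you back. Getting the same plateau settles nothing about the maximum, because the cells are still transcribing hard.

I can't say that your setup is affected, as the evidence doesn't extend beyond one host, vector and reporter. If counts and sequences resemble the controls, go ahead with ordinary statistics. If not, describe your winner as the strongest you could recover in that plasmid, with the real maximum at least that high. Repressing until readout, going single-copy or switching to an unrelated reporter might help, but these are unproven. Believe one only if it brings counts and composition near control levels.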